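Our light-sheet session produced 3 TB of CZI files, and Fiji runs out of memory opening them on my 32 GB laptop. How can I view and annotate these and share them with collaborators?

Convert the data once to multiresolution OME-Zarr, then use a viewer that loads only the region on screen. Your 32 GB is plenty for that.

1. Keep the original CZIs backed up on institutional storage. For a look today, use Fiji's Bio-Formats Importer with "Use virtual stack" checked and a single series selected, or ZEN lite on Windows.
2. Convert on a facility workstation or cluster with bioformats2raw, allowing another 4 TB or so of space. Lossless compression and chunks of 64 to 128 voxels per side are a good start for 3D browsing. If tiles, angles or illumination sides need combining, use BigStitcher first and export the fused volume.
3. Test one specimen before running the batch, checking voxel size, channel order and orientation. Lost z spacing will silently spoil your measurements.
4. View the result in Fiji through MoBIE or BigDataViewer, working from a fast external SSD or wired network connection. If you prefer Python, use napari with the napari-ome-zarr plugin, but stay at reduced resolution for 3D rendering.
5. Annotate with Labkit for painted labels, Mastodon for tracking, or napari for points and shapes. Outline large structures on a downsampled copy, since fourfold reduction in each axis turns 3 TB into about 47 GB across all your files. Use full-resolution crops for cells, recording their offsets and scale.
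6. Share by putting the data on S3-compatible storage and sending Neuroglancer links, which open in a browser. Ask IT to enable cross-origin access (CORS) and set appropriate permissions.

If several people need to annotate together, I'd use webKnossos, which combines browser viewing, annotation and access control, though you should check hosting costs. If your facility licenses Imaris, its free converter and viewer are the easiest route for viewing, with analysis done on the licensed machine.

For collaborators who need their own copy, use Globus or ship a drive. Avoid Dropbox-style syncing, which struggles with Zarr's many small files.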